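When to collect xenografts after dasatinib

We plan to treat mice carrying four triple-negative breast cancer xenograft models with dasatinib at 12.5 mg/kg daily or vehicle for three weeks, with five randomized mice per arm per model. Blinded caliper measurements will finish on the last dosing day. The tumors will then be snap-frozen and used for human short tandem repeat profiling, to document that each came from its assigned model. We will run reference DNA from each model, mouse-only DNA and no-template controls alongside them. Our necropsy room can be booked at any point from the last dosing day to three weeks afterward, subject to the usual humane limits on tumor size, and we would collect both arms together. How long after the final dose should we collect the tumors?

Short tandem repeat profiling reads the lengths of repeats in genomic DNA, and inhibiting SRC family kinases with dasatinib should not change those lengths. The practical question is whether the tumors will supply enough recognizable human DNA as soon as dosing ends. Profiling takes around a nanogram, so any tumor you can measure with calipers should be sufficient, even with some necrosis or extra mouse stroma. Identity is judged across many loci against your references, and a modest change in peak heights would not alter the call.

Residual drug or a lasting change in the tissue would deserve thought if you intended to interpret phosphoproteins from the same samples. Your only use for them is to document which model they came from, and purified DNA will show that whatever state the kinases were in.

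Any date in your window should therefore give the same identifications, while a later one leaves the mice carrying growing tumors and may force you to take the vehicle arm early. I would reserve the necropsy room for the last dosing day and collect both arms together straight after the final caliper measurements.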